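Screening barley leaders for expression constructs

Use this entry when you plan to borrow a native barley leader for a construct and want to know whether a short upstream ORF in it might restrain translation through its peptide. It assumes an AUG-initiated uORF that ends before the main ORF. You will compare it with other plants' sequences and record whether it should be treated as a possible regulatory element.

1. Collect homologues from green-plant RefSeq transcripts with tBLASTx, permitting E-values as high as 2000 because short queries score weakly. Require each transcript's largest ORF to match the barley main ORF in frame at E < 0.1, which ties the hit to the right gene family.

2. Label uORF matches lying within that largest ORF as fused, in whichever frame they occur. Label the remainder separate, since you need both counts.

3. Work out fused / (fused + separate) on a minimum of ten transcripts, and set aside scores of 0.3 and above. Do not reject a uORF just because fusions occur in distant species. One established regulator, the S-adenosylmethionine decarboxylase uORF, has such fusions in about a quarter of its records, so that shortcut could leave an unrecognized repressor in your construct. The cutoff keeps known plant families but is not shown to be the best choice. Reconfirm that it keeps them when you change database release.

4. Check for selection on the peptide. It must be conserved in three or more orders, and one sequence per flowering-plant order must give a median pairwise Ka/Ks both below 0.5 and significantly below a simulated null (q < 0.05).

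5. Look up splice variants and protein entries, because suspected pieces of the main protein can also score near a quarter. Allow fusions in a few species, and flag those spread widely.

6. For a flagged or narrowly passing uORF, try a reporter first. Compare the native leader with a version frameshifted across the conserved region and returned to frame before the stop, which changes the peptide while preserving the stop position. Normalize activity to a co-transfected control and divide by normalized reporter mRNA to isolate translation. A higher mutant value indicates sequence-dependent repression. A negative result applies only to the conditions tested.

7. Record conserved uORFs below 0.3 as possible regulators, and mark widely fused or borderline ones as unresolved on the construct sheet.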